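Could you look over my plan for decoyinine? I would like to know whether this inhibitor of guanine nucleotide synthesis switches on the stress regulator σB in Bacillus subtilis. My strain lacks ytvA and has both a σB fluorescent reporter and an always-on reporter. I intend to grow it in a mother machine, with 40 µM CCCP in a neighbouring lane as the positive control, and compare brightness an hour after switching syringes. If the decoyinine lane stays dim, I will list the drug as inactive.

Get a full time course before making that call. In ΔytvA B. subtilis in a mother machine, another guanine-depleting drug, mycophenolic acid at 60 µg/ml, needs about three hours to reach half-maximum and stays high. Your CCCP control gets halfway within 30 minutes and subsides. Decoyinine's pace has to be measured, but if it resembles mycophenolic acid, you would dismiss an active drug while your control looked fine.

1. Measure the tubing delay with dye and start the clock at arrival.
2. After 10–12 unstressed hours, image decoyinine, CCCP and matched solvent lanes every 10 minutes for at least 10 hours.
3. Average healthy, uncrowded lineages, and extend the run if they are still brightening.
4. If elongation slows or the always-on reporter rises, correct for reduced dilution by growth. Also test ΔrsbP cells, which lack energy-stress signalling to σB; a rise that persists there comes from something else.

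Score CCCP at its early peak. Score decoyinine at its peak if it is transient, or where it levels off if it climbs slowly.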